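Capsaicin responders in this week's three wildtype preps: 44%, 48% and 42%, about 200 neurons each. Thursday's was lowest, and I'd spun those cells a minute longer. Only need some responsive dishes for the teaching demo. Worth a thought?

No, those are effectively the same result. With about 200 neurons per prep, sampling alone gives a standard error of roughly 3.5 percentage points, so 42% to 48% is ordinary scatter and gives you no reason to blame the extra minute of spinning. All three are normal for wildtype sensory neurons, so keep your protocol and use whichever dishes are healthiest on the day.

For the demo, choose a field with 20 or more neurons, apply 1 µM capsaicin, and finish with 50 mM KCl to show that the nonresponders are alive. Use a fresh dish for each group and keep a spare, because capsaicin responses desensitise.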